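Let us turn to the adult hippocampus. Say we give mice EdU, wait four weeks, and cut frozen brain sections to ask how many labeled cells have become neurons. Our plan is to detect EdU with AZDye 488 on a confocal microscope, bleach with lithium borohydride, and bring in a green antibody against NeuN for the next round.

Notice that NeuN and EdU would both give us green nuclei. In paraffin sections of mouse intestine, this EdU label remains bright through two borohydride treatments. We do not know that frozen brain behaves alike, but if it does, a newborn glial cell could pass for a neuron. You can find out by clicking and bleaching a spare section, then viewing it at your NeuN settings.

Meanwhile, we will reverse the order. We image NeuN, bleach it, see that it is gone, and then click EdU, adding no green stains afterward.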